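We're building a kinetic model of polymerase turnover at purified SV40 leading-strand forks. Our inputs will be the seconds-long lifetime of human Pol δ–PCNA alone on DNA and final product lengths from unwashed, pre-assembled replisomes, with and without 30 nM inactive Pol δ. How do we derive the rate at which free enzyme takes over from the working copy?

Begin with one resident polymerase moving at average speed v, pauses included. Let it leave spontaneously at rate k₀ and be displaced at rate k₁C, where C is the dead enzyme concentration. If no active successor arrives, the fraction still working is exp(−kt), with k = k₀ + k₁C. Integration gives the mean extension:

L(t) = (v/k)[1 − exp(−kt)].

Displacement therefore predicts earlier, lower plateaus as C rises. Replacement after departure predicts normal growth to a dose-independent plateau, v/k₀.

Your inputs cannot distinguish these cases. With T-antigen, residence lasts minutes, so the isolated lifetime greatly overestimates k₀. The unwashed control also lets active successors extend products beyond v/k₀, and merely blocking them mimics a positive k₁.

Obtain k₀ from washed, competitor-free replisomes, then compare time courses with titrated dead and matched active enzyme. Fit uninterrupted single-molecule runs separately from total length, as either competitor makes those runs measure longer.

At these forks, dead Pol δ takes over only after dissociation. Set k₁ to zero unless challenged complexes stop sooner than the washed baseline.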